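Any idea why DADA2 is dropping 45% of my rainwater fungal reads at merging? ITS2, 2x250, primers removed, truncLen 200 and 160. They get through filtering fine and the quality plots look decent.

Your truncation is the likely culprit. With 200 plus 160 bases and a 12 base minimum overlap, nothing over 348 bp can merge, and ITS2 amplicons often exceed that.

- Refilter with truncLen = 0, maxEE = c(2, 2) and minLen = 50, then relearn the errors.
- Make sure cutadapt also removed the reverse complemented primers, since short amplicons read through into them.
- If losses persist, run mergePairs on one sample with returnRejects = TRUE. Little or no overlap means the amplicons are too long, while good overlaps with one mismatch may justify maxMismatch = 1.

For taxa still too long to merge, analyse the forward reads alone. Don't use the current table, because it's probably biased against fungi with longer ITS2, including many basidiomycetes.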